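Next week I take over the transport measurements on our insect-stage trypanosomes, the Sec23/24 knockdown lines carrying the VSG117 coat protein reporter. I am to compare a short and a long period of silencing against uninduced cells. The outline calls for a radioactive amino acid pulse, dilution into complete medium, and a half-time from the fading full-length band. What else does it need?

Each band will reflect labeled protein made minus labeled protein lost. In these lines the signal keeps growing for around 30 minutes after dilution, so early loss is hidden and transport looks slow. Continued translation is the likeliest culprit, fed perhaps by charged tRNA or by free labeled amino acids, and I favor the latter because charged tRNA normally lasts only seconds. Cycloheximide removes the masking. I will add it at dilution to both silenced cultures and the control, and confirm that early cell-plus-medium totals stop growing.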